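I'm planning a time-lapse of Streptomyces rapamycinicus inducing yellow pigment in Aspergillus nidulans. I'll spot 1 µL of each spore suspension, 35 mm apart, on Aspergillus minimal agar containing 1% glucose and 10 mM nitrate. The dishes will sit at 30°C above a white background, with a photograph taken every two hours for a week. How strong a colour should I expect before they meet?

The part I would question is that the number of cells needing a substance can rise freely, with no matching rise in its supply. Such arrangements tend to leave every user underserved. Yeast engineers meet this when they anchor several enzymes on fat droplets and get less product than with the best single one, probably because surface runs out.

For you, the bacterial inducer corresponds to that surface, and the fungal cells to the enzymes. Expect barely visible colour. This fungus grows densely even on minimal medium, which possibly leaves each cell underdosed, and your film could suggest that nothing happens at a distance.

Thin mycelium colours clearly, so add no carbon or nitrogen to the main agar. Use 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre. Cut two 15 mm wells, filling the fungal one with your minimal agar and the bacterial one with M79 agar, and inoculate those. Try several separations beforehand and film one at which colour precedes contact. Aim the camera at the sparse growth facing the bacterium, keeping the far side in view as an uncoloured reference.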